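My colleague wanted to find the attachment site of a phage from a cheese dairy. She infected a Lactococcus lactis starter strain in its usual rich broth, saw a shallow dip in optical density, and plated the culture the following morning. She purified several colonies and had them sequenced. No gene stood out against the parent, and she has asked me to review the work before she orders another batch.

Such data can arise when sensitive cells show too little receptor to be killed, leaving mostly unchanged bacteria to pick. More sequencing would probably repeat the disappointment.

She should screen media that support this strain, including a defined one. Each needs 10⁵ CFU/mL, with and without a matching phage count, monitored for 24 hours. She wants clearing and an infected curve area that is a small fraction of the control's. That medium should serve from preculture to final resistance testing. Findings elsewhere are mixed, so she should confirm parental killing before selecting again.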